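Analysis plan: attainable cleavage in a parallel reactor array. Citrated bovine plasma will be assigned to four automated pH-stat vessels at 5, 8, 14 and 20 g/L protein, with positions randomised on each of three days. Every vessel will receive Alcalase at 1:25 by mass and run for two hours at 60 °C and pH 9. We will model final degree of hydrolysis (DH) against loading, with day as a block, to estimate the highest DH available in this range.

A quick fit to plasma that had only been diluted would put the upper limit too low and suggest substrate inhibition. Untreated plasma trails dialysed plasma by roughly a third at 5 g/L and half at 20 g/L, which randomisation cannot correct. Dialysis removes the trend and lifts DH to almost 20% throughout. The stock will therefore be dialysed in 14 kDa cellulose tubing, with distilled water renewed until it reads under 1 µS/cm. Protein will then be assayed again to set loadings and enzyme doses, and we will estimate the limit from these preparations.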